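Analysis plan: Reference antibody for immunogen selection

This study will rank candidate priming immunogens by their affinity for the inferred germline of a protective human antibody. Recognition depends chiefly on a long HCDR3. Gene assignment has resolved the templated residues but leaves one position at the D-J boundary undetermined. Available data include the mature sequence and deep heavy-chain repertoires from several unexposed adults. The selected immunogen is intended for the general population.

Junctions arise through independent trimming and nucleotide addition in each developing B cell, so the original donor's ancestor may poorly represent recipients. We will therefore assign the position by population frequency.

We will search long HCDR3s for the reverted D-through-J pattern, preserving spacing, anchoring its end and leaving the undetermined site variable. Each clonotype will contribute once per donor. The amino acid with the largest share of matches will be adopted, regardless of alignment or expected affinity. We will label the assignment uncertain if matches are few, the lead is narrow or excluding one donor changes it.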